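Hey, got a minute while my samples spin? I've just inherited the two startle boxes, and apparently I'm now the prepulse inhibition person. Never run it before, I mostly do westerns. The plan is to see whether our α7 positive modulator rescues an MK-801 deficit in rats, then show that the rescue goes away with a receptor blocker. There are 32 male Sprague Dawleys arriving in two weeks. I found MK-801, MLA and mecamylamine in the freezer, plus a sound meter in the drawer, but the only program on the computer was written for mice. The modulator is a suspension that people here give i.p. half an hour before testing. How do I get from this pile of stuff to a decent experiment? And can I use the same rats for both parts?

Start by establishing the MK-801 deficit, and yes, reuse the rats, with counterbalanced treatments a week apart.

Before they arrive, get rat-sized holders and calibrate both boxes' sound and sensitivity. Program five minutes of 65 dB background, then 120 dB, 40 ms pulses, alone or 100 ms after 20 ms prepulses at 4, 8 and 12 dB above background. Randomize ten of each, about 15 seconds apart.

After a week's acclimation and handling, match groups on baseline PPI and pilot MK-801 at 0.1 to 0.15 mg/kg s.c., 15 minutes before testing. Then cross modulator or vehicle with MK-801 or saline, resuspending before each injection. Check pulse-alone startle too, since changes can distort percent PPI.

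If it rescues, add MLA (3 mg/kg i.p., 15 minutes before modulator), including MLA controls. MLA sometimes works but enters the brain poorly, so if the rescue persists, check brain receptor occupancy before excluding α7. The blocker NS-6740 enters better, but positive modulators can make it activate α7. Mecamylamine isn't α7 selective.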